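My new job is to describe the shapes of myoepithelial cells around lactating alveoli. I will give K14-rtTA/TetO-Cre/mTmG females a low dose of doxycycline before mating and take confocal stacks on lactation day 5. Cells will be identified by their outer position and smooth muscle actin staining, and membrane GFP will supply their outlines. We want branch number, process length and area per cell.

With this line going through pregnancy, I should think about whether I need mothers that never had doxycycline. Such animals do develop small green luminal clones. That matters when someone takes GFP as proof of descent from a basal cell marked before mating, and then untreated mice of matching genotype, parity and stage are essential.

Here, though, position and actin tell me what each cell is, and GFP just shows me its edge. A myoepithelial cell whose reporter switched on during pregnancy gives as good an outline as one marked during dosing. Any green luminal cell will fail my identification criteria and never enter the measurements. Nothing I report depends on when recombination happened, so the extra cohort would not change the answer.

I'll select actin-positive cells on the outside of alveoli, keeping those whose outlines are complete within the stack and separable from green neighbors. Then I'll segment the membranes, measure branches, process lengths and areas, and summarize by mouse. The imaging goes ahead as planned.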